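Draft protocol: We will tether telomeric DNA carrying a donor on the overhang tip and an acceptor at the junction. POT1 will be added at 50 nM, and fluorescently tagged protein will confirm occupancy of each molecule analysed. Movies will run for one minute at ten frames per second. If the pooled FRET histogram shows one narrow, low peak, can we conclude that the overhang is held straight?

Comments: Incomplete binding is the usual objection, but you will confirm occupancy molecule by molecule. The weakness is in inferring a configuration from just two points. Their separation can remain large while one of them travels close to a third, unobserved point.

For POT1, that third point lies inside the duplex. Junction labelling dampens the excursions, and pooling buries the brief ones that remain, so you could report rigidity in a complex that loops.

Low junction FRET, even in individual traces, would show only that no close approach between those sites was detected at 100 ms resolution. To assess extension:

1. Add constructs with acceptors approximately four and eight base pairs inside, retaining the tip donor.
2. Record bare and bound baselines for all three under matched conditions.
3. Examine hundreds of separate traces per construct.
4. Compare dynamic fractions and excursion heights across the three positions.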